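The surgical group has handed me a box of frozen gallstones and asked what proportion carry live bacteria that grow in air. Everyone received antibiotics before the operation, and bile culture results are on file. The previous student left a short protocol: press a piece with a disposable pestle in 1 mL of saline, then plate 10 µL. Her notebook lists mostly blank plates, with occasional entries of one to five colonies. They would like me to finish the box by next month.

Counts like hers come about when a suspension hovers around the smallest amount a plate can reveal. Only one part in a hundred gets plated, so five colonies mean just 500 colony-forming units per mL. If the pestle leaves bacteria shut inside lumps, some of those blank plates could belong to colonized stones, and my proportion would come out low.

I will try bead beating first. I need weighed pieces, reinforced tubes, metal beads and 1 mL of sterile buffer each. I will start with one 15-second burst at about 8,000 rpm and use scraps to find the least time that gives a slurry. Then I will plate 10 µL on both blood and MacConkey agar and read them after 48–72 hours at 37°C in 5% carbon dioxide.

For kidney stones, a short burst seems to uncover more cells than it damages, but the evidence is slim and gallstones are waxier. I will therefore randomize equal-weight pieces between pestle and beads, and check any extra isolates against blanks and the bile records.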